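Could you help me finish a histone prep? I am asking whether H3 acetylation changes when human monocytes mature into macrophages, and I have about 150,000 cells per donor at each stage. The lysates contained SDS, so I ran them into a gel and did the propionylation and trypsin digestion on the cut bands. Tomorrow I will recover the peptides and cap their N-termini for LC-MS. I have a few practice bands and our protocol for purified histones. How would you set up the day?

The usual move is to borrow the in-solution conditions, 3 µl of 1% phenyl isocyanate (PIC) for an hour, but these cap gel-derived peptides incompletely. Your labeled peaks shrink, and faint acetylated forms may disappear. Use a 5% stock for 90 minutes, and don't count on rescuing the weak stock by waiting longer.

Begin with the practice bands. Extract in 50% and then 100% acetonitrile, leaving out formic acid, which interferes with capping. Evaporate to under 3 µl, add water to 9 µl, and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5.

Working in a fume hood, freshly dilute 5 µl of PIC into 95 µl of acetonitrile. Give each tube 3 µl and hold it at 37 °C for the full 90 minutes. Stop with 8 µl of 1% trifluoroacetic acid, dilute, and desalt.

These conditions come from a single lab, so check them before committing donor material. Set N-terminal PIC (+119.0371 Da) as variable and compare capped and uncapped peak areas for several strong peptides.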